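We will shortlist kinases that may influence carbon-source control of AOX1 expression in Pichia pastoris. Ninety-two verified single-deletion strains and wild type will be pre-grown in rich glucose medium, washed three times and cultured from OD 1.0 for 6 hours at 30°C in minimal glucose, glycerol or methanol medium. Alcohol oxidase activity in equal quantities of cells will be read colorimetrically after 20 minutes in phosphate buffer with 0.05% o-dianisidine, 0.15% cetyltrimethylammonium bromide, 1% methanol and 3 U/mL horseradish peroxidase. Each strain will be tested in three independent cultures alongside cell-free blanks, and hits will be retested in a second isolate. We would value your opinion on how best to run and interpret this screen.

Let's follow a cell through the day. It starts in rich glucose with AOX1 repressed. If we let that preculture run out of sugar, it begins to derepress, so we harvest in exponential growth. Three prompt washes give it only minutes of hunger, too little to build much enzyme. It then gets six hours in its test medium, enough for clear induction on methanol.

Could it exhaust its glucose or glycerol and derepress before we measure it? From OD 1.0 we expect roughly two or three doublings at most, which the usual 1–2% carbon source should support. Finally it meets methanol in the assay, but the detergent permeabilises it and lets its metabolites leak away. It cannot mount a fresh induction in those 20 minutes, so we read the enzyme it already had.

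We might also ask whether colour reflects the promoter, since the protein must be translated, bind FAD, enter peroxisomes and assemble. However, a cell on glucose or glycerol has very little AOX1 message and inherited almost no enzyme from our preculture. Better folding or slower turnover would have to amplify that trace enormously to give strong colour, so derepression is much the likelier explanation. Weak colour on methanol is less specific, because poor growth or faulty peroxisomes could cause it. That matters for the later mechanism, but these strains still belong on a list of candidates.

So we can run the screen as planned, with well-aerated cultures, recorded final ODs and wild type on every plate, keeping its methanol signal within the linear range. We expect wild type to be near blank on glucose and glycerol and strongly coloured on methanol. We shortlist deletions that gain activity on either repressing carbon source or lose it on methanol, flagging poor growers. Those confirmed in the second isolate can go on to AOX1 transcript or promoter-reporter measurements.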